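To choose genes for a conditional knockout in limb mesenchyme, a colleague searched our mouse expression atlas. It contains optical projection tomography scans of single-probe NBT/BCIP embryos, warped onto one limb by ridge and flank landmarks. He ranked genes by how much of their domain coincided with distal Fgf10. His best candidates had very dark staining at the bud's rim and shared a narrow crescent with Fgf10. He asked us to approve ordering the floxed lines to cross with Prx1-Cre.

The order should wait until he knows which tissue expresses these genes. His ranking may favour genes confined to the ectodermal ridge, where a mesenchymal Cre would not delete them.

Heavy staining extinguishes the ridge's autofluorescence and deprives registration of its landmarks. One might suppose that this would displace signal away from Fgf10 and make the search conservative. In practice, ridge signal is carried into the mesenchyme, creating just such a crescent. Combining more embryos will not remove an error they all share.

He should first inspect each candidate's original scans for holes in the anatomy at the rim. He should then run a similarly stained ridge-only marker, such as Fgf8, through his ranking. Any candidate whose overlap is about as deep as that marker's is unresolved. Broad, moderately stained domains with intact landmarks are safer choices.

Remapping with a peroxidase-linked antibody and fluorescent tyramide, without glutaraldehyde, may shrink the crescent, but evidence is sparse and adjacent layers will remain uncertain. Some candidates may truly occupy both layers, so he should section stained buds and order lines only for genes with confirmed mesenchymal expression.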